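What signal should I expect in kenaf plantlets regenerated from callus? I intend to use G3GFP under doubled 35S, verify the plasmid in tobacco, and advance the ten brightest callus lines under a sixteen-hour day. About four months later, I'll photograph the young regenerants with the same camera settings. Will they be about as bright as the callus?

That forecast reaches from unorganised cells to differentiated ones, and reporters don't all survive the journey equally well. Some dim as tissues develop, so early brightness can overpromise. Your best calli could give faint plantlets that you would wrongly write off as silenced.

In cotton, a relative of kenaf, G3GFP starts strong in callus and is pale in four-month somatic embryos. Both sfGFP and Clover stay bright with the same vector and doubled 35S, which points to the variant. With the cause unknown, and G3GFP serviceable in other crops, I can only suspect the same in kenaf.

To find out, regenerate several sfGFP lines alongside yours, changing only the protein. Compare callus and stage-matched young regenerants after subtracting empty-vector background. A variant problem should appear as a declining G3GFP-to-sfGFP ratio across lines, whereas fading of both would direct you to the promoter or tissue. Keep dim plantlets until you have PCR and western results.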